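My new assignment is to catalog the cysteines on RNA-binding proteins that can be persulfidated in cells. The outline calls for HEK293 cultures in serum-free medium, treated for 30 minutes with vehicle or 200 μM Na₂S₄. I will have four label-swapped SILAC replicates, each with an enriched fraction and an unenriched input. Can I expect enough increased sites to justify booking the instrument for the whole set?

When does a pulse like this come up empty? It happens with NaSH or Na₂S, which at this dose and time measurably raise almost no sites in these cells. Labs get different results with those salts, and nobody knows why total persulfidation rises in several other cell types after longer exposures. With either salt, I would first check my own cultures against vehicle and a polysulfide control.

But my reagent is Na₂S₄. That is the polysulfide, which reacts directly with reduced thiols and raises nearly all quantified sites under these conditions. Broad induction is the right expectation, and I don't need a donor comparison.

For the analysis, I'll divide the enriched ratios by the median ratio of cysteine-free input peptides, since centering the eluate would cancel the increase. I'll accept sites measured in three of the four replicates, up at least 1.3-fold, with p ≤ 0.05 by one-sample t-test. The catalog will describe susceptible cysteines, which may differ from those modified by endogenous H₂S.

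I'm booking the whole set as outlined.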